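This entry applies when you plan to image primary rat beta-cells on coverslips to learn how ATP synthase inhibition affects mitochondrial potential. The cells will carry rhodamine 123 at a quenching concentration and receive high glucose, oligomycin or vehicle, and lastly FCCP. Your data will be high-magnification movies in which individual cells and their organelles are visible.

Cell brightness combines cytosolic and mitochondrial light. Oligomycin dims the latter in INS-1E cells, mimicking hyperpolarization; in primary cells this is unconfirmed.

1. Trace mitochondria separately to expose dimming.
2. Outline nuclear areas clear of their maximum projection over time, to isolate cytosolic dye.
3. Measure these unfiltered and background-subtracted, since filtering removes diffuse signal.
4. Validate them by a glucose fall and FCCP rise, or switch to calibrated TMRM.
5. Infer hyperpolarization if oligomycin lowers nuclear and whole-cell signals more than vehicle does. With flat nuclei, do not claim it.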